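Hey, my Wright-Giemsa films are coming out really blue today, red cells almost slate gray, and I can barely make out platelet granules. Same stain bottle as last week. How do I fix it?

Your buffer or rinse water is most likely too alkaline. High pH favors the blue dyes over eosin, which turns red cells gray and muddies granule detail. Make up fresh phosphate buffer at pH 6.8, check it with a meter, and use it for both the dilution and the rinse, since tap water can vary from day to day. If you use a diluted working stain, remake that too, in a clean jar.

The next possibility is overstaining or too little rinsing. Check that the timing hasn't changed. A reasonable manual starting point is one to three minutes in neat stain, about twice that in stain and buffer, then a rinse until the thin part of the film looks pink. If it's still dark, shorten the buffered step by about a third.

Otherwise, look at the films themselves. Thick smears, slides left unfixed for days, heparinized blood and exposure to formalin fumes can all give a blue cast. Use fresh EDTA blood, spread it thinly, let it dry fully and stain within an hour or so.

To tell these apart quickly, make three thin films from one fresh, normal sample. Stain one exactly as you did today, one with fresh buffer and rinse, and one with fresh buffer and a shorter time. If the first looks fine, the earlier films or samples were at fault. Otherwise, keep whichever change gives you salmon pink red cells and distinct purple platelet granules.

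If all three stay blue, try pH 6.4 to 6.6, then an unopened bottle of stain with fresh methanol. Even last week's good bottle can deteriorate if it was left loosely capped or got contaminated.

You can often rescue today's slides by removing any oil, dipping them briefly in methanol to destain, and restaining with the new buffer. Try one you can spare first, and don't call any platelets hypogranular until a normal film stains properly.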